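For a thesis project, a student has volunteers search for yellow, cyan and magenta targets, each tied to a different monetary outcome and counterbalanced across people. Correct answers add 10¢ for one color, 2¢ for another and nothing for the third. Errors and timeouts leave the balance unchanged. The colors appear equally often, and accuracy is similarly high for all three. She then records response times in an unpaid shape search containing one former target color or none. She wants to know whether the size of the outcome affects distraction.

**1. Most people would begin by comparing mean response times across distractor colors. When would that mislead?**

It misleads when a color's label disagrees with the incentive to find it. This happens if a supposed loss color costs less when found than when missed, because attending to it then saves money. Testing a truly costly color requires putting probabilistic losses on correct answers and scoring all failures as zero. One then equates correct answers adaptively and checks for intentional nonresponding.

**2. Does anything in this student's design call for those measures?**

No. None of her colors takes money away. Expected payoff for a correct answer minus payoff for a miss comes to +10¢, +2¢ and zero, so high value, low value and neutral mean just what she intends. Nobody can profit by holding back a response. Equal presentations and similar accuracy also give the colors about the same number of successful selections. Her ordinary training schedule is suitable, and she can analyze the data she has.

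**3. How should she proceed, and what may she conclude?**

She should apply her planned exclusions and calculate each volunteer's mean correct response time in the four test conditions. A repeated-measures analysis can assess the overall effect of condition, followed by planned paired comparisons.

The high-value versus low-value contrast answers her main question. Comparing each with the trained neutral color shows what payment adds to the experience of having searched for a color. Comparing neutral with displays lacking a trained color shows whether an unpaid former target also distracts.

She should report differences with confidence intervals, since such effects are usually small, and inspect error rates for a trade-off between speed and accuracy. If the high-value color reliably slows search more than the low-value color without improving accuracy, she can accept the usual reading that larger rewards produced greater capture. A wide interval spanning zero would leave the question open.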